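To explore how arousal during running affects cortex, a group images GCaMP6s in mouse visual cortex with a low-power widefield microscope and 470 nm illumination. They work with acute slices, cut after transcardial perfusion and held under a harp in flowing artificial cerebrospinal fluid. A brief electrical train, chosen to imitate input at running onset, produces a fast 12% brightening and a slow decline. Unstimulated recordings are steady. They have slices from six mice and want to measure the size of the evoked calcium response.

Establish first whether changing amounts of blood lie in the light path, because that determines what brightness means.

By the Beer–Lambert law, measured fluorescence is approximately F = C × exp(−A), where C is the indicator's emission and A is attenuation by blood. Small changes therefore give ΔF/F ≈ ΔC/C − ΔA.

When a living mouse starts running under a cleared skull, A can fall quickly and then climb. That creates a rise and decline even with GFP alone, which a 405 nm channel cannot be trusted to remove. Such recordings need matched GFP mice before the rise can be interpreted.

Here the tissue is a slice with its blood washed out and no circulation. Thus ΔA is zero, and the expression reduces to ΔF/F ≈ ΔC/C. No GFP cohort is needed to account for blood.

Proceed with the standard measurement. Subtract background, average the frames before stimulation to obtain F0, and find the peak of (F − F0)/F0 in each region of interest. Average slices within each mouse and summarize across the six mice. The brightening can be reported as the evoked calcium response.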